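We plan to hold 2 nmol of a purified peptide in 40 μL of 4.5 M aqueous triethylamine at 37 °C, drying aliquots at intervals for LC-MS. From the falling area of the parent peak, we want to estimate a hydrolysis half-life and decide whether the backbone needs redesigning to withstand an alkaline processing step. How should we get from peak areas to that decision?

A hasty fit would count every lost parent molecule as hydrolyzed and could condemn a sound backbone. Molar triethylamine, even freshly distilled, also converts peptides to adducts through its trace acetaldehyde.

Your tube holds about 180 μmol of amine, so just 10 aldehyde molecules per million would supply 1.8 nmol, nearly matching the peptide. Condensation adds acetaldehyde and removes water, a net gain of 26.016 Da that survives drying and acidic LC-MS. The balance is therefore:

parent lost = hydrolysis + adduct formation + other losses.

The adduct term must be negligible before you fit. Search N-termini and lysines for +26.016 Da, and run a non-amine base at the same pH. An adduct in both means another aldehyde source.

If the term matters, mix 12 μmol n-propylamine with 179 μmol triethylamine and water to about 40 μL. Wait 20 minutes at room temperature, then add 2 nmol peptide. This works for angiotensin II and should transfer, but confirm that your adduct disappears. Base any redesign on the adduct-free time course and identified cleavage products.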